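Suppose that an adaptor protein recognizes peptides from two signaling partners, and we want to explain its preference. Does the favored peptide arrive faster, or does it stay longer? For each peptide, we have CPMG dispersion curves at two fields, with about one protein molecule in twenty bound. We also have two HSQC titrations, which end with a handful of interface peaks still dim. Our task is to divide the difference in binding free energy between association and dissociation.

Your answer will rest on the on-rates, each on-rate rests on a Kd, and a Kd from dispersion rests on the bound population. So let us secure that population first.

Ordinarily, we would float it and give free and bound protein the same R2. But a short peptide can shuffle between bound conformations, making the complex relax much faster. The program accommodates this by reporting less complex. Kd may rise tenfold, dragging kon down, while the shift differences remain correct. That figure rests on little evidence, so we must check each peptide.

Begin with those dim peaks. Ask whether residual free-bound exchange accounts for them. If it does not, suspect motion within the complex, and see whether warming restores them. Next, extract each Kd from the titration under matching conditions, using lineshapes or peaks in fast exchange.

Now comes the decisive move. Call total sites P and total peptide L, write S = P + L + Kd, and lock the population at pB = [S − √(S² − 4PL)]/(2P). Then fit the Bloch-McConnell equations to both fields, with independent free and bound R2 values for every residue and field. Each peptide gets one kex, and each residue gets one |Δω| in ppm per peptide.

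From there, koff = (1 − pB)kex and kon = koff/Kd. The free-energy gap, RT ln(Kd₂/Kd₁), splits into RT ln(koff₂/koff₁) plus RT ln(kon₁/kon₂). Repeat everything over the plausible affinities and concentrations.

Finally, do the ordinary fit and compare its Kd, (1 − pB)(L/pB − P), with the titration. Our constrained model matches the titration Kd by construction, so judge it on other grounds. It should fit no worse, retain the titration shifts, and place high bound R2 values at the dim peaks. Those are effective values, and describing the hidden conformations would take more data and at least three states.

Show the off-rates from both models, because in theory the ordinary kex absorbs the R2 difference. Claim that arrival or departure explains the preference only if both treatments say so.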